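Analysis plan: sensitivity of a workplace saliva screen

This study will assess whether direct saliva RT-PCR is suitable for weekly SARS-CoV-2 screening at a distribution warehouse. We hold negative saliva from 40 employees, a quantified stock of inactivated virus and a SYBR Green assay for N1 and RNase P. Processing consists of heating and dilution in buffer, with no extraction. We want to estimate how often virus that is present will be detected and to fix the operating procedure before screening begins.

The primary comparison will be between settled and freshly mixed samples. Mixing before transfer is the customary way to sample an uneven fluid, but here it may introduce inhibitory particulates and turn positives into negatives. Evidence for settling is limited and laboratories have had differing results, so we will verify the benefit ourselves.

We will first confirm that our primers work in saliva and fix the Ct cutoff using our standard curve and detection limit. Each donor's saliva will be spiked before processing to about a million genome copies per mL. Samples will not be pooled, as that would conceal variation between donors.

Tubes will be heated at 95 °C for 30 minutes, cooled closed, mixed with an equal volume of 2× TBE-Tween and divided in two. One portion will be mixed immediately before transfer. The other will remain upright and untouched at room temperature for at least five minutes, and only its supernatant will be drawn. It will not be agitated between replicates, and any disturbance will restart the wait. Centrifugation would need separate validation. Each portion will be run in triplicate, with 5 µL added to 15 µL of master mix.

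We will report detection rates for both conditions, paired by donor. Ct delay will be calculated as observed minus expected Ct, and apparent fold loss as 2 raised to that delay, assuming full efficiency. Wells that never amplify will count as misses and will not be assigned a Ct.

Some settled samples are expected to fail. These will count as false negatives even when RNase P is normal, because that control can amplify while viral detection is blocked. Appearance will not be used to predict failure.

If settling improves detection, screening will adopt it. Doubtful negatives will be checked with a separately spiked aliquot. A failed spike or suspected infection will prompt extraction or swabbing, since further dilution or heating is not dependable.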